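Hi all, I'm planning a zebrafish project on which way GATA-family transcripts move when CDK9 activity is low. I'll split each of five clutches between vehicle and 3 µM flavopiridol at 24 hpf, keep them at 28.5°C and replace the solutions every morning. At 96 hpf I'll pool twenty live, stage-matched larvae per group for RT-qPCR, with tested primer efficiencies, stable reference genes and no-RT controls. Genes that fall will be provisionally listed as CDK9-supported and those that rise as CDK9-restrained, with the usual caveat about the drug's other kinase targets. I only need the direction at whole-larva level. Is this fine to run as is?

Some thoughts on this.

What separates the two groups apart from CDK9 activity? Split clutches balance parentage. Daily changes limit drug decay. Choosing live, stage-matched larvae reduces the effects of death and delay, and other kinases are already acknowledged. None of these would stop me.

Can I trust the reference genes? CDK9 supports elongation at most polymerase II genes, including the usual references. Their Cq values can look stable at equal RNA input while their amounts per larva fall. A GATA transcript that falls more slowly would then appear to rise. That could change the sign, which is the one thing needed here.

Would a true rise mean that CDK9 restrains the gene? Not necessarily. Treated larvae have also had three days to adapt. Blocking transcription releases P-TEFb from its inhibitory 7SK complex, and some genes can rebound under partial inhibition. Is inhibition partial here? Very probably, since the larvae survive and develop. So a gene that needs CDK9 could drop early and recover or overshoot by 96 hpf. Fresh drug would not rule that out, and one endpoint cannot reveal it.

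How worried am I? I think a broad fall in transcription is likely. I am less sure that any particular GATA gene will switch lists, but the restrained list is especially vulnerable.

I would run it with two additions. Add a fixed amount of external RNA to each twenty-larva pool at lysis, so that direction is measured per larva. Also collect sibling pools about four hours after dosing. Apply the provisional labels where the early and late directions agree, and report the rest simply as time-dependent responses to flavopiridol.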